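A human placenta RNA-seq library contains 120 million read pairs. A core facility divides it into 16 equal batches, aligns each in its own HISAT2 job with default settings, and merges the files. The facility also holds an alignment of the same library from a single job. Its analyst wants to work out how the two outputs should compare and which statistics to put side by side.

Sixteen jobs means sixteen separate memories of learned splice sites. Suppose a read fits location A unaided but fits B only through a learned junction. The whole run reports both, while a batch lacking that junction reports only A. Unique reads thus gain one, secondary alignments lose one, and mapped reads stay constant.

It follows that alignment rate misses the change. Instead, compute 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments, expecting roughly +1–2% and −10%, without implying better accuracy. This mechanism is likely but unconfirmed, so check both signs.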